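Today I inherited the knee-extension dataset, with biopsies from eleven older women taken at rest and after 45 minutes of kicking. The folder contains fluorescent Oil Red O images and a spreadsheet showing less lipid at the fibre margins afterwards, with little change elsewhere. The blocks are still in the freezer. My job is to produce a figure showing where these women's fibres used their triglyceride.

I am tempted to plot the spreadsheet as biology, but what would I see if the whole fibre had lost lipid? With Oil Red O, I might see exactly this. It favours the margins and may bury central droplets in background. The women's agreement cannot reassure me, since they all got the same stain.

So I need BODIPY 493/503 on new sections first. I will mount each woman's samples together, fix them, label fibre type and laminin, stain for 20 minutes away from light and image by the next day. For at least 13 fibres per type per biopsy, I will take 100 × stained area / region area at a fixed threshold, trying margins of 2 and 5 µm. The region-by-time interaction is my test.

If the centre falls just as much, the margin story goes. Support for BODIPY comes from a few lean men, so I will also ask about electron microscopy. If neither works out, my caption will describe staining only and admit that central use could be hidden.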